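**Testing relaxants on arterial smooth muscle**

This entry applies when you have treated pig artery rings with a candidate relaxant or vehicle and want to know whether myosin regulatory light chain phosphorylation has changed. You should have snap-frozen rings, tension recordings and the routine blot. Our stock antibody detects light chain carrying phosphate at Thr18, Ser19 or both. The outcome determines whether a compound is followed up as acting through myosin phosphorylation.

1. Keep compounds with unchanged bands under consideration. Doubly phosphorylated light chain can become singly phosphorylated and remain detectable, so opposite changes can cancel.
2. Select a protease that retains both sites and the epitope. Test binding with a synthetic fragment, because cleavage nearby can prevent capture.
3. Denature, reduce, alkylate and digest 100–200 µg of protein. Add fixed amounts of isotope-labelled standards for each form and an unmodified light chain peptide before desalting, so that they share subsequent losses.
4. Incubate overnight at 4°C with bead-coupled stock antibody, whose broad recognition now usefully collects every phosphoform. Use separate beads for the unmodified peptide.
5. Wash, elute and acquire MALDI spectra, since mass distinguishes one phosphate from two.
6. Divide each form's tissue/standard ratio in treated rings by its ratio in vehicle rings. Divide again by the unmodified peptide's fold change to remove differences in abundance.
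7. Record the two results separately. Do not convert peak heights into occupancy, because the forms may be captured and ionised unequally.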